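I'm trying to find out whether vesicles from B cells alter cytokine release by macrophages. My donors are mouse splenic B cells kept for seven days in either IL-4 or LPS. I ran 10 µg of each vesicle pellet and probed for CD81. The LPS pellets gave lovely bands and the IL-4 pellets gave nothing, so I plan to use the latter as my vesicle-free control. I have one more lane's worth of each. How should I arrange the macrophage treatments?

Before assigning treatments, spend that remaining lane on CD9, because your "vesicle-free" control may contain vesicles. Week-long IL-4 cultures typically yield detectable CD9 without reliable CD81 or CD63. CD81 turns strong with LPS, and CD63 with LPS plus IL-4. Evidence for this is limited, so include a known CD9-positive sample.

Blot 10 µg, non-reduced, beside processed cell-free medium. If CD9 clearly exceeds that background and calnexin appears only in a cell lysate control, treat the IL-4 pellets as a second vesicle group. Use processed medium as your negative control.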